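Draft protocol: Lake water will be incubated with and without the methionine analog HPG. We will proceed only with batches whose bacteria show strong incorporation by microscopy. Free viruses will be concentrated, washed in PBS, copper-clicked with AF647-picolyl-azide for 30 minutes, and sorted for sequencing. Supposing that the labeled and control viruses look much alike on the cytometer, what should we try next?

Comments: Poor HPG uptake would be most people's first suspect, but your microscopy screen already covers that.

Notice instead how little material each measured object contains. A detector needs a minimum signal from every particle, so partial staining can reveal a large object and hide a small one. Your bacteria could glow while the virions they release stay below threshold, and the lake would wrongly seem unproductive.

For seawater viruses, a slow, oxygen-free click in dilute dye can improve the contrast while leaving amplifiable DNA. Whether it helps in fresh water needs checking, as follows.

1. Divide both washed concentrates in two, and bubble all solutions with argon.
2. Bring each portion to 250 µL with fresh cocktail, giving 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM ascorbate and only 0.1 µM dye.
3. Cap with little headspace. React one labeled and control pair for six hours and the other for 30 minutes, in darkness at room temperature.
4. Wash, add SYBR Gold and compare at unchanged settings. If the click was limiting, the six-hour pair should separate better, and you should sort from it.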